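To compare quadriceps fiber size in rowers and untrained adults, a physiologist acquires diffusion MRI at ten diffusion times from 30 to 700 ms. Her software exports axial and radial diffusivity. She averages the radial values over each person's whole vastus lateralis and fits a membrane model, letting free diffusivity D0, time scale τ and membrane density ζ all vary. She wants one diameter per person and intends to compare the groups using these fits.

**1. How can axial diffusivity distort diameters from the random permeable barrier model?**

Distortion arises when analysts steady noisy voxelwise fits by substituting axial diffusivity for D0. That value is probably too high for muscle, so the model overstates restriction and returns thinner, more permeable fibers. Such maps call for a calibrated D0 and limits on τ.

**2. Do her estimates need correcting for this?**

They do not, because she estimated D0 from the radial curves and axial diffusivity never entered the calculation. Averaging over a large muscle suppresses noise, and her wide range of times supports a free fit. Since she needs no voxelwise maps, there is no reason to rescale D0 or add constraints.

**3. What remains to be done?**

She should carry on with her plan. After confirming that the fits converged and follow the data, she calculates 2√(D0·τ)/ζ for each participant, which gives micrometers when D0 is in µm²/ms and τ is in ms. She then reports the group difference with a confidence interval, describing the diameters as model estimates.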